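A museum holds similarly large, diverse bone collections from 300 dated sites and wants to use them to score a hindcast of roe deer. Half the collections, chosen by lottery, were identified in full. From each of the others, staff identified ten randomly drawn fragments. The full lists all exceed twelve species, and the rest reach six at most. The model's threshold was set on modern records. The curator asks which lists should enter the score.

Most people would drop the short lists, and following how the records arise shows that this is right here.

A recorded absence means either that deer were absent or that they were overlooked. Let q be the overlooked fraction of recorded absences, S the true specificity and R the sensitivity. True absences are predicted unsuitable with probability S. Overlooked presences, if typical of presences, are predicted unsuitable with probability 1 − R. Therefore:

Observed specificity = (1 − q)S + q(1 − R) = S − q(R + S − 1).

For a model better than chance, R + S exceeds one, so reducing q raises observed specificity, provided S and R stay put.

That condition fails when rich sites concentrate in predicted-suitable areas. Filtering then strips out easy true negatives and can lower specificity and AUC. Here a lottery decided list length, so the retained sites sample the same environments, apart from chance.

Use the 150 full lists. Calculate sensitivity as the fraction of presences predicted suitable and specificity as the fraction of absences predicted unsuitable, and report counts and prevalence.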